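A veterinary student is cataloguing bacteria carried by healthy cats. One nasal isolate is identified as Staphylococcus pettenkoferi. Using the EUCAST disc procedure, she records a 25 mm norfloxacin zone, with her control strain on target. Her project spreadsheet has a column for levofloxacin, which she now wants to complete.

Question 1: What should she compare 25 mm with?

Answer: She needs both the 17 mm screening cutoff and the species' typical diameter, roughly 36 mm. Her isolate passes but falls 11 mm below normal.

Question 2: Why is passing insufficient?

Answer: This species starts with such broad zones that levofloxacin-resistant isolates can retain 22–25 mm. Evidence remains scanty, so her reading raises suspicion without proving resistance.

Question 3: How should she complete the column?

Answer: She should measure the levofloxacin minimum inhibitory concentration, recording resistance if it is confirmed above 1 mg/L (EUCAST version 15).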